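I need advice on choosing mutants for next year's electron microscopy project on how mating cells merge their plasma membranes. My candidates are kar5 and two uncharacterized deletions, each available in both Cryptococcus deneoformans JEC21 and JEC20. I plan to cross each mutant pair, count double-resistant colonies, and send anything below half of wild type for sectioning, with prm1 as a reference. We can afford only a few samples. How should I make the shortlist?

Build the shortlist from fluorescent mixing, because your cutoff would admit a mutant whose joined cells fuse normally. With KAR5 deleted from both parents, this cross gives about a third of the wild-type colonies, yet tube-joined pairs fuse about as often as wild type. You would spend your budget looking for a membrane block those pairs do not have. Whether your other candidates behave this way needs testing.

1. Introduce Nop1-GFP into one parent of each cross, including wild type. Use the cross lacking PRM1 in both parents as your true fusion-defective control.
2. Start all crosses together on V8, with replicate patches.
3. At 24 hours, examine about 100 tube-joined pairs per cross. Calculate the fraction with fluorescence in both cells.
4. Rank the candidates by how far that fraction falls below wild type. This ranking should govern your spending.

A mutant with few colonies and normal mixing belongs in a separate project. For KAR5, it is unsettled whether products are lost after fusion or fewer pairs form, so do not file it as a survival mutant.

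If you pursue it, use parents that each resist just one drug, counting the tag's marker, and halve replicate mutant and wild-type patches at 24 hours. In one half, count joined and fused pairs per total cells. Plate the other on double-drug and nonselective agar. If colonies per fused pair decline, report reduced recovery after fusion without yet attributing it to nuclear fusion. If pairs are rare, test complemented strains, as strain differences could be responsible. If both measures hold up, repeat at your normal plating time.

Book the sectioning for wild type, the prm1 reference and only those candidates whose joined cells show reduced mixing.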